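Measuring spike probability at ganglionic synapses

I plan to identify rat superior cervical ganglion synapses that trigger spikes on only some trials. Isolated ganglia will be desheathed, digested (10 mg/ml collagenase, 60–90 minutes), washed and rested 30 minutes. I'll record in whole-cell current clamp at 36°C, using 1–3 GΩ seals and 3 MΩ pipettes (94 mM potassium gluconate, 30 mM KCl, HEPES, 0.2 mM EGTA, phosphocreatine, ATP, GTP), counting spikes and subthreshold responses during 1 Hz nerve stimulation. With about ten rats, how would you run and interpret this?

A ganglionic synapse releases a varying number of acetylcholine quanta with each impulse. A strong input exceeds threshold regardless, a weak one almost never reaches it, and an intermediate one fires the cell only on its larger trials. Spike probability thus depends on both synaptic conductance and the neuron's excitability.

Could breaking in change excitability enough to create intermittent firing? The main route would be a leak comparable to the cell's own conductance, as can occur with sharp electrodes. A 1–3 GΩ seal adds only about 0.3–1 nS, against a resting conductance of roughly several nanosiemens. Your potassium-based solution, with light calcium buffering and energy substrates, also suits normal firing. Small shifts may alter the exact probability for a borderline input, but they should not make a securely suprathreshold synapse fail. The method is appropriate for your question.

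After break-in, allow a few minutes for settling, balance the bridge, and note resting potential, input resistance and spike height. Keep cells with stable values and overshooting spikes, and record without holding current. Raise the shock strength gradually, identifying inputs by recruitment threshold and latency. For each input you can isolate, set the stimulus safely above its axon's threshold and below that of the next input, so that trials without a spike still show an EPSP.

Collect 100–200 trials at 1 Hz, and divide spikes by the total of spikes and subthreshold responses. At a probability of 0.5, 100 trials give a 95% interval of about ±0.1. Compare early and late trials for stability, and summarize by cell and by rat.

An input that produces interspersed spikes and subthreshold EPSPs at a consistent synaptic latency is one that straddles threshold. Ten rats is a reasonable number for finding such synapses and roughly estimating how common they are at 1 Hz.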